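Someone measuring red cell calcium by magnetic resonance would naturally assume that a calcium binder's two peaks, free and bound, account for all of it. Yet a third calcium-carrying form, probably attached to protein, blurs into the baseline at room temperature, so uptake reads low. Any method with an incomplete list of forms can give a tidy undercount.

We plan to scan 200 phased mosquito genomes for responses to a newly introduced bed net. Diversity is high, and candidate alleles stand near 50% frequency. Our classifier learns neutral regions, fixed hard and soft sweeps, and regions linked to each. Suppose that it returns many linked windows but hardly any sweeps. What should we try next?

This classifier also has a short list of forms, and whatever falls outside it may go uncounted.

| Role | Red cells | Mosquitoes |
|---|---|---|
| Recognised form | Ordinary calcium complex | Completed sweep |
| Overlooked form | Broad third species | Partial sweep |
| False conclusion | Little uptake | Little direct selection |

Unlike the fading peak, a partial sweep receives another label, and the analogy can't say which. Even when centred, partial hard sweeps can be called mostly linked and seldom soft, probably because one common haplotype among diverse others also typifies a completed sweep's flanks. Findings differ between labs, so test this as you retrain.

- Add partial hard, partial soft and a linked class for each, with final frequencies from 0.20 to 0.99.
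- Simulate about 2,000 examples per class under your population's history, placing sweeps in the middle of 11 subwindows, or in a random flanking one for linked classes.
- Compare both models' held-out confusion matrices. Most partial hard sweeps should now be detected, with the original classes about as accurate as before.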